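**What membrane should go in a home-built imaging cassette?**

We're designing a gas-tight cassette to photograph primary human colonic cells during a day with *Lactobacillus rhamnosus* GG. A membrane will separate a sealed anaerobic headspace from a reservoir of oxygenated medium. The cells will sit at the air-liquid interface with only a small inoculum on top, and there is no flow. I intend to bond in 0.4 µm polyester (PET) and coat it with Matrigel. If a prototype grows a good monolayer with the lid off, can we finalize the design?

**Best answer**

Not yet, because closing the lid creates the conditions in which that membrane fails in inserts. There, colonic sheets that look fine in air become patchy under anaerobic gas, and most cells die or come off after a day with your strain.

Design around 8 µm PET with an anchored collagen film, which keeps insert cultures intact through that day. Use 5 minutes of plasma, an hour of 5% aqueous 3-aminopropyltriethoxysilane, a wash and 30 minutes of 1% glutaraldehyde, then air-dry. Gel 200 µL of neutralized 1 mg/mL collagen I per 12 mm mold for 30 minutes at 37 °C. Unmold, dry at 40 °C for at least 5 hours, and rinse. Mount, disinfect, rinse again, and coat with 1% Matrigel. Don't skip the film, or the cells won't reach confluence.

Since your housing is new, put each support through anaerobic culture and 24 hours with bacteria. Measure live-cell coverage across the entire membrane, so that detached cells count as losses. Finalize the cassette on that closed-lid result.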